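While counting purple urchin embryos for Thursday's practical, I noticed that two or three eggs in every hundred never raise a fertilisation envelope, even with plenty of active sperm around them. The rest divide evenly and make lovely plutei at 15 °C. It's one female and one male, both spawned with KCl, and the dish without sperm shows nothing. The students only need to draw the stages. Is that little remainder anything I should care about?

No, 97 to 98% fertilisation is an excellent result. Nearly every batch has a few eggs that are immature, overripe or damaged, partly because KCl makes the gonad expel whatever is there. Even cleavage, good plutei and a blank no-sperm dish tell you all is well. Don't add more sperm to chase the remainder, since that only risks polyspermy.

The leftovers are handy for students to draw beside fertilised eggs, and any with a large, clear nucleus are immature oocytes. To have all the stages ready on Thursday, stagger your fertilisations using these rough times at 15 °C:

- Plutei need three to four days.
- Gastrulae need 30 to 48 hours.
- Swimming blastulae need 20 to 24 hours.
- Two-cell to eight-cell stages need two to four and a half hours.
- Envelopes rise within a minute or two, so let students watch that live.

Keep the older cultures sparse, and stand the class dishes in a cool water bath, because purple urchin embryos suffer above about 20 °C. Sperm collected dry will keep for several days in the fridge, but eggs are best fresh, so have a few spare adults for the day. Little clay feet under the coverslip corners will stop the embryos being squashed while everyone draws.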